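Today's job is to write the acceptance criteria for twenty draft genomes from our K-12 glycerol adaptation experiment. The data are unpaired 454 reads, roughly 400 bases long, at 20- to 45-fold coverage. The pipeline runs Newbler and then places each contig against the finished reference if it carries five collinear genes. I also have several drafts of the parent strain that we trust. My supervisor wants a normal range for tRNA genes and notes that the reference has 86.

My first thought is 86 minus a small allowance, but these reads cannot cross the repeats where many tRNAs sit. Subtracting only duplicate copies would still leave the target too high. An array that breaks a contig tends to disappear whole, and most tRNAs in rRNA operons go too. Our five-gene rule can also discard short contigs that did assemble. I should expect about half the genes, even in a draft of almost full length.

Here is what I will do.

1. I will start from 46 genes, with a provisional window of 39–53. That window has not been validated, and it applies only to K-12 with this sort of pipeline.
2. As a cross-check, I will list the reference tRNAs in rRNA operons and in repetitive tandem arrays about 400 bases or longer. The estimate is the reference total minus every gene at those loci, with no representative copy kept. A few will survive, so it is approximate.
3. I will refine that list by seeing which loci coincide with our contig breaks.
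4. I will process the trusted parent drafts identically and centre the window on their median. The criteria will state that we scan only the ordered sequence. I will also run our predictor on the reference, so that annotation differences are not mistaken for assembly losses.
5. I will align any outlier to the reference before anyone resequences it. Absences at shared repeat breaks are expected, but a lone tRNA missing from unique sequence deserves a closer look.

I must also tell my supervisor that the count cannot judge depth, since extra reads of this length will not restore the genes. Contig number is more useful for that. Normal total length and coding gene counts do not imply complete tRNA recovery. If we change assembler or move to paired reads, I will recalibrate.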